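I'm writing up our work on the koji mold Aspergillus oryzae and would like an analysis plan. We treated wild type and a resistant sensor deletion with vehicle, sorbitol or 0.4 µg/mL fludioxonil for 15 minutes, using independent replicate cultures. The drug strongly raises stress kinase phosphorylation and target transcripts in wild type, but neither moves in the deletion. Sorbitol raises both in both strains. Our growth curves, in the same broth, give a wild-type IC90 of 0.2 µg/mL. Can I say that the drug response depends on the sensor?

Yes, your data support the straightforward comparison. These experiments can mislead when the dose is far above what inhibits growth, for instance a hundredfold higher. Excess drug may then activate the pathway in a resistant mutant and make the sensor look dispensable. Your dose is only 0.4/0.2 = 2 times the IC90, your wild type clearly responds and your deletion is flat, so that concern does not apply. Go ahead with the samples you have.

1. Quantify the blots from unsaturated exposures, dividing phosphorylated kinase by total kinase. Normalize the transcripts to stable reference genes.

2. Calculate induction for each replicate by dividing the drug value by the same strain's vehicle value.

3. Plot all values relative to vehicle-treated wild type as well. Losing a sensor can shift resting phosphorylation, and fold changes alone would conceal that.

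4. Test whether induction differs between strains, for example through the strain-by-treatment interaction in an analysis of variance on log values. Use independent cultures as the replicates and give confidence intervals.

5. Show the sorbitol samples alongside the drug samples. They establish that the deletion still has a working pathway and that your assays could have detected its response.

6. Present the growth curves as a separate result, since resistance and acute signaling do not reliably predict one another.

7. State the dose, its ratio to the IC90, the medium, the culture age and the exposure time.

If the quantification agrees with what you describe, write that fludioxonil-induced phosphorylation and transcription required the sensor at 0.4 µg/mL, twice the wild-type IC90, after 15 minutes. You need no additional doses or downstream deletions to make that claim.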